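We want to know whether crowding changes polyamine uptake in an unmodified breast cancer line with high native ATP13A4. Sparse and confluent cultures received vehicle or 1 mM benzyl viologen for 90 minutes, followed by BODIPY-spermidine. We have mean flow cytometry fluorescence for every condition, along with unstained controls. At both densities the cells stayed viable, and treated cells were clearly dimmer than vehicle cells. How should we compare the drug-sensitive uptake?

Each vehicle reading is the sum of autofluorescence A, uptake that the drug can remove S, and uptake that it leaves R:

Vehicle = A + S + R

Treated = A + R

It follows that S = vehicle − treated.

This subtraction misleads when the blocker fails to act in the cells being measured. Benzyl viologen can leave uptake unchanged in non-tumorigenic breast epithelial cells overexpressing ATP13A4, so S approaches zero despite vigorous transport. Those cells call for a 30-minute pretreatment with the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, at 10 µM.

Here, uptake is native, and benzyl viologen already lowers it in healthy cells at both densities. Keep the blocker and use the ordinary calculation.

Compute S for each density within each independent experiment, then compare the paired values. To express it as a share of total uptake, calculate (vehicle − treated)/(vehicle − unstained), using the unstained sample from the matching density. Report the result as benzyl viologen-sensitive uptake, since the drug alone does not identify which protein carries the probe.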